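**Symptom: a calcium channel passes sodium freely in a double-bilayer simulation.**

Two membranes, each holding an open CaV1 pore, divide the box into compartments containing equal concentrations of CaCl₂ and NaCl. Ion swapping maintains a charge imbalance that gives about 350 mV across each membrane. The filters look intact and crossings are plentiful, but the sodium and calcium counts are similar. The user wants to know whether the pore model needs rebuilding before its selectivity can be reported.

These counts arise from competition under a strong driving force. Resident Ca²⁺ ions normally block Na⁺, but every 100 mV supplies about 10 kJ/mol per elementary charge, plausibly enough to weaken that block. A ratio of tens to one near 100 mV can approach one by 200 mV. Producing the voltage by charge imbalance should offer no protection, so test the voltage before rebuilding anything.

1. Reduce the imbalance until the potential, calculated from the charge density using the simulated charges, averages about 100 mV or less. Monitor it, because one ion can shift it appreciably.
2. Recover events through longer runs and replicates, expecting a few calcium crossings per microsecond per pore.
3. Count each pore separately if the two experience opposite polarities.
4. Compare sodium conductance and filter occupancy with a calcium-free run at matching voltage.
5. Report each voltage's ratio separately, with its counting interval.

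The threshold is known only roughly and may vary between setups, so use your two voltages to check it. Suspect the model if selectivity remains poor at low voltage.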